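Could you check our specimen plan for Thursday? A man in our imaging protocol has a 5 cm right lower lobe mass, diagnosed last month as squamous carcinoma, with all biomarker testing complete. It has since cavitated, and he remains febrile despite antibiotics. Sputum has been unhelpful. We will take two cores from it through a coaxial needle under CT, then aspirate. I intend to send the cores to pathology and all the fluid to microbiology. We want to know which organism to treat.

Your plan is right. Sending all the fluid to microbiology is a problem when a biopsy must establish whether a lesion is cancer. Cores can miss tumor, and fixing some aspirate for a cell block catches some of those misses. This mass already has its diagnosis and biomarkers, so there is no missed cancer to recover, and fluid put in formalin would be lost to culture.

Fix the two cores in 10% formalin and request organism stains, which sometimes reveal infections that fail to grow. Remove the gun, attach a 10 mL syringe to the introducer, and aspirate before withdrawing. Keep the entire sample sterile and unfixed. Request bacterial culture, including an anaerobic bottle, along with mycobacterial and fungal culture. Ask beforehand whether the laboratory accepts direct bottle inoculation, and reserve a portion for PCR if tuberculosis is plausible.

Watch for pneumothorax and hemoptysis as usual. Needle sampling leaves a substantial share of infections unidentified, so negative results alone should not end treatment in a man who still appears infected.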